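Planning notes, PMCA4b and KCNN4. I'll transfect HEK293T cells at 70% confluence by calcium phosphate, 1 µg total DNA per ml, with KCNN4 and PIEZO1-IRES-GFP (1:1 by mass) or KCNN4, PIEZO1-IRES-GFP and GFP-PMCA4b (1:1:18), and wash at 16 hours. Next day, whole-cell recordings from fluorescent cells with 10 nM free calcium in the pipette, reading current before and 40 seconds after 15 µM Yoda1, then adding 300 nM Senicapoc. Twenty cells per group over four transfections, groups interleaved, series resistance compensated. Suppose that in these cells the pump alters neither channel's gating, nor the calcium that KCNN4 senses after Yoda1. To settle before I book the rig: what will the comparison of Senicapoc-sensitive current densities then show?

With total DNA fixed, each channel plasmid falls from 0.5 µg/ml in the control to 0.05 µg/ml in the pump group. Expression need not track DNA linearly, but a tenfold cut is very unlikely to be absorbed. Fewer KCNN4 channels will carry less current, and less PIEZO1 may also reduce the calcium entry that activates them. Selection pushes the same way, because green fluorescence reports PIEZO1 in controls but mostly the pump in the other group, where a bright cell may have little of either channel.

The pump group should therefore show clearly lower Senicapoc-sensitive current density, plausibly by severalfold, even though the pump does nothing to the channels. It would look like inhibition by PMCA4b. Interleaving, compensation and twenty cells per group will only measure that bias more precisely.

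Before booking, I'll change the control to 1:1:18, replacing the pump with an unrelated GFP-tagged membrane protein in the same backbone, and check surface channel levels. With expression matched, the two current densities should be about equal.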